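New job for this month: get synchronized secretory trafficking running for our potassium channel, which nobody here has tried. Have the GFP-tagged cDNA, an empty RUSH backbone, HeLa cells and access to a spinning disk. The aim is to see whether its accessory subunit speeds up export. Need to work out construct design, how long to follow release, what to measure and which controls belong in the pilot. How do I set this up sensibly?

I'll get the channel alone releasing first, then add the subunit. Topology decides the design, because SBP must face the hook. Most potassium channels have both termini in the cytosol, so I need a cytosol-facing streptavidin hook, such as the invariant chain version. SBP and GFP go on the terminus least involved in subunit binding and trafficking. An extracellular HA tag, if there's a validated site, would report surface arrival.

For the pilot, I'll transfect HeLa cells, wait 16 to 24 hours and add 40 µM biotin at 37°C. I'll image modest expressers with a red Golgi marker every two minutes for an hour, then every ten out to four hours. Controls are no biotin for leak, biotin from transfection for normal localization, and a proven RUSH cargo. If retention leaks, avidin can soak up biotin in the medium until release.

My main measure will be Golgi over whole-cell fluorescence, comparing onset and initial slope, since peak height also depends on Golgi exit. I'll use a threefold excess of marked subunit plasmid or matched empty vector, aiming for 20 cells per condition on each of three days.

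If the hook won't hold the channel, I'll try extracellular SBP with streptavidin-KDEL. If the Golgi wave is too faint, I'll use timed surface staining.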